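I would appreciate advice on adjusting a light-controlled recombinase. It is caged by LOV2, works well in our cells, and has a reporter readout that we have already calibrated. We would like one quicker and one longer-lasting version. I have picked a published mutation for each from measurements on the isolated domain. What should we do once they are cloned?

People usually install the mutation and assume that only the timing changes, but such mutations often damage the switch itself. Expect extra dark activity from both fast and slow versions, and clone spares. Grow each beside the parent for equal times, with and without light, and eliminate any that leak or fail to respond. Then vary the gaps between pulses to measure shutoff in the remaining fusions, where the change may be a small part of the published one. The evidence is narrow and labs disagree, so treat this screen as your own test.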